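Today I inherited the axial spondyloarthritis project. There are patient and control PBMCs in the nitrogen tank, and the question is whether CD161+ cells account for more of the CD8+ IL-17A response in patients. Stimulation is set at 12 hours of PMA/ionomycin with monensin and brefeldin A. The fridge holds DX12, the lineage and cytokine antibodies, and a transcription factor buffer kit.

Most people would put CD161 in with CD3 and CD8, since all three are membrane proteins. Here that would cost me the very cells I need to count. This stimulus strips CD161 from the surface, probably by internalization, and responders would slide into my negative gate. Their disappearance wouldn't mean they had died. DX12 can find at least some of them once they are fixed and opened.

My order will therefore be viability dye, surface CD3 and CD8, fixation, permeabilization and Fc block. Only then do I add DX12, mixed with the cytokine antibodies in permeabilization buffer, for 30 minutes at 4°C. I'll wash twice and run them. My readout is double-positive CD8+ cells over all IL-17A+ CD8+ cells, with CD161 counted wherever it sits.

I don't know how large the error is, and little evidence exists to tell me. A few donors will get both orders first, with unstimulated partners. I want the orders to agree at rest, and the stimulated-to-resting CD161+ ratio to move toward one with intracellular staining.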